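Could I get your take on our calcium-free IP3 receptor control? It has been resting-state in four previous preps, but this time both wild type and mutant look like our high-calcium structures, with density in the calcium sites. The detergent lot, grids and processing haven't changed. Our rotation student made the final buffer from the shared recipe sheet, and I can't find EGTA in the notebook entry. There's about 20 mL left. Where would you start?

Start with the buffer, because omitted EGTA is by far the likeliest explanation. Unchelated buffers commonly carry micromolar calcium, and blotting paper can add more, enough to occupy the receptor's sites. Both proteins changing together also points to something shared.

Save the 20 mL and test a little today with Fluo-4 or Fura-2 at about 1 µM, using the salt form. Compare it with fresh buffer made with and without EGTA. A high calcium signal that collapses when you add 1 to 2 mM pH-adjusted EGTA shows that chelation was inadequate. Also spike a separate aliquot with 20 to 50 µM calcium, which should barely register if millimolar EGTA is present.

Meanwhile, go through the recipe with the student and check the sheet itself. EGTA may be something everyone else adds from habit. If it did go in, check the stock concentration, whether the high-calcium recipe was used by mistake, and the final pH, since EGTA binds calcium much more weakly as pH falls.

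If you have protein left, add EGTA to your usual concentration, typically 2 to 5 mM, or exchange into verified buffer. Leave it for 30 to 60 minutes on ice and refreeze. A small wild-type dataset should show whether the resting conformation returns, which would confirm the cause before you spend time on the mutant. Otherwise, repeat the prep with tested buffer.

Should the buffer pass, test anything added afterward, especially ATP or other ligand stocks, along with buffer exposed to your blotting paper. If the paper is responsible, wash it in EGTA, rinse and dry it, or switch to a low-calcium grade.

Keep these datasets, since they may provide a useful calcium-bound comparison, but label the calcium as uncontrolled and repeat the control for both proteins. A quick dye check before each freezing session will stop this happening again.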